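Protein scientists tend to expect a mild detergent to leave a melting temperature nearly unchanged. Yet CHAPS probably stabilises the unfolded state of some proteins by coating their greasy surfaces, so a supposedly safe incubation can partly denature them.

Microscopists similarly trust their wash buffer, although high salt can dim the labelling of plant walls by some antibodies, probably by weakening binding. Both are overlooking something because it is everywhere, which is just what gives it influence.

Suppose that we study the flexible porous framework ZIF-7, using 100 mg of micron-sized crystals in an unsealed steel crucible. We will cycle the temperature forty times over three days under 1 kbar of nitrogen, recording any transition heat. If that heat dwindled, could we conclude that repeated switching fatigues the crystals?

Here the ever-present ingredient is nitrogen, and time spent in it could be mistaken for wear. In the related ZIF-4, hours of exposure far below collapse thresholds lastingly shift the transition by tens of kelvin, probably through retained gas, and deactivate much of the mass, partly as a dense polymorph. For ZIF-7 this is only a suspicion, but removing the gas may not undo it, so treat exposed powder as new until checked.

1. Record ambient calorimetry and diffraction on fresh powder.
2. Hold separate portions in nitrogen without cycling, for example for 10, 24 and 72 hours.
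3. Remeasure ambient transitions and phase fractions, including the cycled powder's. Similar losses without cycling would implicate exposure.
4. Normalise with the post-exposure active fraction before combining data.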